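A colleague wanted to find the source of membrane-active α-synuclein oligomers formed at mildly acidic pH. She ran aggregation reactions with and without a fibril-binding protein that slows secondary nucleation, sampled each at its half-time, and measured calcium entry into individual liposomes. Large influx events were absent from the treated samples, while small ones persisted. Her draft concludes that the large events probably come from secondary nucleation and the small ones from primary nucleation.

Sampling at each reaction's half-time was sound, but the assignments could be backwards, and the word "probably" does not rescue them. The protein might neutralise a primary oligomer completely while only partly reducing secondary production. Total disappearance is a warning, since covering fibrils should leave the primary route working. For now, the draft should say that large-event activity was abolished and its origin is unresolved.

She should count large and small events separately from early lag to plateau at several monomer concentrations. She should then run reactions with about 2% seeds, confirming that the lag largely vanishes, and others with a chemically unrelated secondary-nucleation inhibitor.

If large events precede fibril growth, dwindle with seeding and survive the second inhibitor, they are mainly primary. If they rise with fibrils, dominate after seeding and fall with both inhibitors, her assignment gains support. The small events need the same tests.

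Finally, adding her protein to preformed aggregates will show whether it silences either population after formation. The evidence for this behaviour comes from Aβ42, so α-synuclein needs its own check.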